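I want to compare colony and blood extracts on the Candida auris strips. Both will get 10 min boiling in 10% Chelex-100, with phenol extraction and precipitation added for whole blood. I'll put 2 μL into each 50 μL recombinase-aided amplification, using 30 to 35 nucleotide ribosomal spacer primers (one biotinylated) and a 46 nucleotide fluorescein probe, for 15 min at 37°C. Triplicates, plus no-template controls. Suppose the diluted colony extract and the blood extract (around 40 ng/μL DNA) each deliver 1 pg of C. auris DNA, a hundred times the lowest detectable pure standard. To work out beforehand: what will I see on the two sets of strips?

I'll follow a ribosomal spacer molecule through the procedure. Boiling releases it and may separate or nick its strands, while Chelex binds the metals that would promote its degradation. A short target survives that well. With a genome of about 12 Mb, 1 pg is roughly 75 genomes, each carrying multiple ribosomal repeats, so my molecule enters either reaction with hundreds to thousands of identical copies. Extraction losses are already accounted for, because that is the amount delivered.

In the blood reaction, it finds itself among about 80 ng of human DNA, an 80,000-fold excess by mass. Could the recombinase-coated primers spend so long sampling that DNA that they miss it? Background DNA can inhibit this chemistry, but I'd expect serious trouble at roughly several hundred nanograms to micrograms per reaction, or with a target close to the detection limit. Here it would have to cost about a hundredfold in sensitivity, which is unlikely at 80 ng.

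I also wonder what arrives alongside it. Phenol could damage the enzymes, and stray Chelex beads could take up magnesium. However, a washed, dried precipitate or a bead-free supernatant carries little of either, and the extract is diluted 25-fold. The additional cleanup also removes most of the blood's heme and protein.

Within the first few minutes at 37°C, then, my molecule should be found and copied. The probe binds its descendants, is cleaved and extended, and yields products carrying both fluorescein and biotin. These bridge the gold particles to the test line, where abundant product tends to mask modest differences in amplification speed.

I expect clear test and control lines on all three colony strips and all three blood strips, with similar intensity or slightly weaker test lines from blood. The no-template strips should show only the control line.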